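Culturing plant tissue with Agrobacterium is meant to deliver new genes into it. Most protocols allow two or three days, after which Impatiens bud clusters appear almost untransformable. For unknown reasons they need about six, and then respond well. The general point is that a time limit suited to prompt material cannot distinguish tardy material from unresponsive material.

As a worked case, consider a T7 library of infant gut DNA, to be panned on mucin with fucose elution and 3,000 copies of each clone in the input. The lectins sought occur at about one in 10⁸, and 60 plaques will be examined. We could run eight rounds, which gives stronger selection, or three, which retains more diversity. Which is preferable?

The shorter option adopts a conventional limit without asking how fast these candidates advance, and so risks scoring the slow as absent. Three rounds correspond to the brief co-culture, and the lectin clones to the capable buds. They would remain in the tube but be missing from the plate, and the library would be underrated.

Even with several copies per phage and sugar elution, net enrichment can be only about 15-fold per round. The estimate is provisional, and probably reflects weak binding and slow recombinant growth. Three rounds then offer 60 plaques about a 0.2% chance of including a given clone, whereas six or more bring it to 10% of the pool. Choose eight, keep an aliquot of every round against the loss of diversity, and sequence recurring inserts.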